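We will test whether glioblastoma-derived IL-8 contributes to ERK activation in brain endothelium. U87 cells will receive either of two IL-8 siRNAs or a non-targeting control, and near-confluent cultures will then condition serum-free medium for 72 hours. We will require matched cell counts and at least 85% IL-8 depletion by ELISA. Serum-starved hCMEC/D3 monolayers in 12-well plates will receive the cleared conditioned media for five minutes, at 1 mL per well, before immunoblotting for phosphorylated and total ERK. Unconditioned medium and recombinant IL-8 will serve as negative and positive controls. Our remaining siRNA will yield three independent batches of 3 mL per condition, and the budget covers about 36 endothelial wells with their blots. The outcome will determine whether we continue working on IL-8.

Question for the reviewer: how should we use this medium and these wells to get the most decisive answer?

Medium conditioned for 72 hours by near-confluent U87 cells is likely to be rich in IL-8 and in other ERK activators, including VEGF. Because ERK phosphorylation saturates, undiluted medium could give a maximal response even after a real contributor has been removed. The IL-8 left after 85% depletion might itself be enough to stimulate its receptors strongly. I consider this a serious risk, since a false negative would end the project.

The other obvious concerns are reasonably covered. Two siRNAs make an off-target explanation unlikely, matched counts exclude a simple loss of producing cells, and the ELISA verifies depletion. Recombinant IL-8 will show whether the endothelium responds at five minutes. None of these controls, however, shows that the response can fall when the stimulus is reduced, and spending all the medium on undiluted triplicates could merely measure the ceiling precisely.

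Dilution addresses this while using little material, but the useful range is unknown. I therefore recommend spending six wells on finding it. Pool 0.5 mL of control medium from each batch and test it undiluted and at threefold, tenfold, thirtyfold and hundredfold dilutions, alongside unconditioned medium. Keep the remaining media in single-use frozen aliquots, and choose two concentrations that give clear but submaximal signals.

Then give each batch ten wells. Six should compare the control and both knockdown media at those two concentrations, two should carry your negative and positive controls, and two should test each knockdown medium at the higher concentration with IL-8 restored to the control level. This uses 36 wells in total and fits within the available volumes, with the batch as the unit of replication.

Continue with IL-8 if both siRNAs consistently lower ERK phosphorylation and adding it back restores the signal. If neither does so within the responsive range, while recombinant IL-8 works, I would be fairly confident that it is not a major contributor in this system, and would stop.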